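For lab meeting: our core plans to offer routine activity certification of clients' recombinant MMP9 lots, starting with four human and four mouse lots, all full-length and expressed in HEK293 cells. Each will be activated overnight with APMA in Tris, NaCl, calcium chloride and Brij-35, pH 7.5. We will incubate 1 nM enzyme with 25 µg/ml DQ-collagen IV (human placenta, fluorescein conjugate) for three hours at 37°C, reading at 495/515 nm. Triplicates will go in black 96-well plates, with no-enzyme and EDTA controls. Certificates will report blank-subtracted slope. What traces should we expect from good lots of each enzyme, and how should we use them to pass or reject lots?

Let's start with what reaches the well. APMA should activate both proenzymes, but an overnight incubation also allows autolysis, and human and mouse MMP9 need not mature at the same rate. Any TIMP-1 carried over from HEK293 cells would lower activity, though that is a real lot defect we want to catch. Calcium and Brij-35 largely take care of stability and losses to plastic at 1 nM.

Next, the enzyme has to cut something that releases quenched fluorescein. MMP9 is an excellent gelatinase but much poorer against intact triple-helical collagen IV. Much of our signal may therefore come from regions loosened by extraction, labelling or incubation at 37°C. That accessible fraction can vary between substrate batches, and we cannot assume that the two orthologues attack it equally well. Our blanks correct for drift and EDTA establishes metal dependence, but neither tells us whether a flat trace means dead enzyme or an unsuitable substrate.

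So we would expect good human lots to rise above the controls, perhaps modestly, and bend as accessible sites run out. Good mouse lots may rise too, but could be much shallower or nearly flat. That species difference is a possibility we cannot settle from the design. Comparing four mouse lots with each other won't resolve it, since all four could be equally good or equally bad. Finally, the slope leaves the reader in arbitrary units that depend on gain and labelling, so it cannot support a fixed cutoff.

As written, we risk rejecting good lots, possibly a whole species' worth. We should certify on DQ-gelatin, where good lots of both should give clear, EDTA-sensitive rises, and report the initial slope relative to a known-active, same-species reference activated alongside. Before issuing certificates, we should run repeated activations and dilutions of those references to establish the linear range and pass limits. A weak collagen IV trace alone should not fail a lot.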